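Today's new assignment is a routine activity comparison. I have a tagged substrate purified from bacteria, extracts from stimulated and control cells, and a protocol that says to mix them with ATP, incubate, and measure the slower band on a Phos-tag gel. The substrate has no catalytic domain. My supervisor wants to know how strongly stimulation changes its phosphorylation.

The protocol reads an endpoint as a change, which works only if the substrate starts at zero. Do I know that? Lacking a catalytic domain rules out self-phosphorylation, but the bacterial host has kinases too. Whatever they attached would be credited to my extracts and flatten the fold difference. There is too little evidence to guess the amount.

So my first job is a pair of gels, one with Phos-tag and one plain, each carrying substrate with and without phosphatase. If only the Phos-tag gel shows a slow species, and the enzyme depletes it, my material needs cleaning up. Otherwise I can proceed directly.

Cleaning up means alkaline phosphatase until the band stops shrinking, affinity repurification to remove the enzyme, dialysis into suitable buffer lacking phosphate and EDTA, and another gel. I should ask about priming first, because I must not strip a phosphate the kinase needs.

Then one batch serves every tube, including one without extract. Above all, I will stop part of each reaction immediately and subtract its slow/(slow + fast) from the final value.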